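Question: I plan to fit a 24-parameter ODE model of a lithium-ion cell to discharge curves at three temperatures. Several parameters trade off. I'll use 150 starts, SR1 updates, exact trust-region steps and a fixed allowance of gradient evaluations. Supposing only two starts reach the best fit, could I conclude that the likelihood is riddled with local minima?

Best answer: Your optimizer takes estimated curvature at its word in every direction. The more faithfully a method follows an estimate, the more of that estimate's mistakes it can inherit. SR1 may report downward curvature that leads nowhere useful, so runs could exhaust their allowance at scattered points, which you would miscount as minima.

With biochemical models, solving the subproblem exactly can yield fewer successes per gradient evaluation than solving it in two dimensions, probably for this reason. Other labs' findings are mixed, so for batteries treat it as something to test.

Repeat the same starts with steps restricted to the gradient–Newton plane. When the Hessian is indefinite, replace the Newton direction with the eigenvector of its most negative eigenvalue. Compare how many runs finish within two negative log-likelihood units of the overall best, both outright and per gradient evaluation. Prefer the plane unless exact steps clearly lead, and count only converged endpoints as candidate minima.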